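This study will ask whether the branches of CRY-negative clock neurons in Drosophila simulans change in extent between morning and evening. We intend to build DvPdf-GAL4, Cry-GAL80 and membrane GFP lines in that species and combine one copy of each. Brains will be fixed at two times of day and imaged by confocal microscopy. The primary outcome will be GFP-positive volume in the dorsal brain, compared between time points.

Before measuring any volume, we will establish which cells are labeled in the exact study genotype. Its brains and driver controls lacking GAL80 will be stained for GFP and PDF, then imaged at matching settings below saturation. Cell bodies and projections will be scored separately.

In D. melanogaster, one Cry-GAL80 copy suppresses DvPdf-GAL4 in the fifth s-LNv and the CRY-positive LNd, yet the PDF-positive s-LNvs retain GFP despite their accepted CRY-positive identity. Whether new insertions in D. simulans behave alike is unsettled. If they do, a simple dorsal volume would include s-LNv terminals, and changes in those could be credited to the wrong neurons.

If the PDF-positive s-LNvs are labeled in controls and blank with Cry-GAL80, we will treat them as excluded. If they retain GFP, our first remedy will be Pdf-GAL80, which works on this driver in D. melanogaster, followed by imaging of the combined genotype.

The morning and evening comparison will proceed only in a genotype with labeled CRY-negative neurons and no GFP in the CRY-positive clock cells or their branches.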